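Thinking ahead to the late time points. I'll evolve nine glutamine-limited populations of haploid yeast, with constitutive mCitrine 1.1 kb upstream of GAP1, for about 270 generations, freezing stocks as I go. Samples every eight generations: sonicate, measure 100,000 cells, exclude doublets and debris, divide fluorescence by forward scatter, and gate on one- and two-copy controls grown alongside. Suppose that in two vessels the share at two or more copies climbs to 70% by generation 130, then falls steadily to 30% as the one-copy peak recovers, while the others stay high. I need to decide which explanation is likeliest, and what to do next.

My first question is whether the gates still mean the same thing after so much evolution. The controls share the medium and instrument, so day-to-day drift should cancel, but they don't share each vessel's mutations. A lineage with altered size or reporter expression could move across a gate without changing copy number, and dividing by forward scatter only partly corrects that. To explain this result, however, the change would have to roughly halve the normalized signal and land it on the one-copy position, in two separate vessels. Physiological changes would more likely shift or broaden the peaks. If distinct peaks are trading cells at steady positions, I find that explanation unlikely.

Could the cells have lost a reporter while keeping extra GAP1? Inactivating one of two reporters would give a one-copy signal, but that lineage would need an advantage to spread, and saving a little fluorescent protein offers very little. It could hitchhike with another mutation, but that requires an extra coincidence.

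What about collapse of the amplifications themselves? Copies can be lost, but selection should keep removing revertants while extra GAP1 remains useful. Competition is an easier explanation. Going from 70% to 30% changes the log odds by about 1.7, which over as much as 140 generations needs a net advantage of only roughly 1 to 2% per generation. At generation 130, the 30% of cells with one copy were still a large population in which better adaptations could be rising.

I therefore think the decline is real, and most likely reflects clonal interference, with a fitter one-copy lineage displacing the amplified ones. I would thaw stocks from around generation 130, mid-decline and the end, sort each peak, and measure GAP1 and mCitrine copy number by qPCR or sequencing depth. I expect the late dim cells to have one of each. Sequencing those clones should reveal candidate adaptive mutations and help distinguish a separate lineage from revertants. Competing them against the generation 130 amplified clones in glutamine limitation would then confirm their advantage.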